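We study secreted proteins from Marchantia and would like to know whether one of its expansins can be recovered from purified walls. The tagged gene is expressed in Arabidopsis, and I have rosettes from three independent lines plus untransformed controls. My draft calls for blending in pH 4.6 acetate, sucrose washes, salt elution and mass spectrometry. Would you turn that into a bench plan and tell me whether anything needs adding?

A rushed analysis would call the expansin a wall protein simply because its peptides appeared in the extract. Intracellular proteins also stick to walls during blending, so you need careful washing and controls. The buffer itself needs nothing extra.

Additional protection matters when the tissue being broken is Marchantia thallus, or possibly another tissue that darkens in acid. There, DTT fails to hold back phenolic oxidation, and TCEP is included before grinding. You will be grinding Arabidopsis rosettes, which give clean extracts, and the expansin's origin does not change that. Proceed in the normal way.

1. Harvest equal weights from each line and the controls, saving a little tissue to confirm expression.
2. Homogenize at 4°C in ample 5 mM sodium acetate at pH 4.6, with 0.4 M sucrose, protease inhibitors and about 1% polyvinylpolypyrrolidone.
3. Centrifuge to collect the walls, and keep a portion of the supernatant. Repeat the spin through 0.6 M and then 1 M sucrose in acetate.
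4. Flush the walls with plenty of acetate on a 25 µm mesh, retaining the last wash.
5. Powder them under liquid nitrogen and lyophilize them.
6. Elute with two rounds of 0.2 M calcium chloride followed by two of 2 M lithium chloride, each made in acetate. Combine and desalt the eluates.
7. Inspect the extracts by SDS-PAGE, and blot the supernatant, last wash and eluate for both the tag and a cytosolic marker.
8. Digest the eluates and search the spectra against Arabidopsis proteins with your tagged expansin added to the database.

Look for peptides unique to the expansin in the transformed lines and absent from the controls. Confirm its location by imaging if you can, because a protein can bind walls after cells break. A negative result is also limited, since salt does not release everything that a wall holds.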